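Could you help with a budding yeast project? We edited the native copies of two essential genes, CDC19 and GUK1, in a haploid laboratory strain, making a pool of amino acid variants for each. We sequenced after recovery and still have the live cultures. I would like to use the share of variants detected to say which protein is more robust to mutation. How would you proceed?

Keep both pools growing before you compare them. Inactive variants can survive recovery and fade at gene-specific rates, inflating the two shares unequally. Passage in exponential growth, transferring roughly 1,000 edited cells per variant, and sequence at 0, 5, 10 and 15 additional generations. At comparable depth, plot the fraction of edits below about ten reads. Calculate detected over designed substitutions at a common time when both curves are flat. The 15-generation guide comes from limited bacterial evidence, so continue if either yeast pool is still losing variants.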